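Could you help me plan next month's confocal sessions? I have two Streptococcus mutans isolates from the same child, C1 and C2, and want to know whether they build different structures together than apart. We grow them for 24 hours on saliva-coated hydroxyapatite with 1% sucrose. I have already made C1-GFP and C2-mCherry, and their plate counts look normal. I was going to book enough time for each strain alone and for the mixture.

Make C1-mCherry and C2-GFP before you book. An mCherry construct can turn one isolate's lawn into aggregates without affecting another isolate, and neither counts nor biomass would rule that out. How often this happens is unknown, as the evidence is only qualitative.

Spend your first sessions on six separate biofilms: the four labeled strains and both parents, on your usual discs. Run at least three independent experiments with five or more stacks per disc. Use a common counterstain in a free channel, plus fluorescent dextran for glucan. Score growth form, coverage, aggregate size and thickness, and drop any strain that repeatedly differs from its parent beyond replicate scatter.

Only then pick colors. Should C2-mCherry alone fail, use C1-mCherry with C2-GFP and leave the original pairing out entirely. Should everything pass, run both pairings and check that structure tracks the isolate. Without a valid pair, try another reporter or vector.

Finally, compare the 1:1 mixture with the same labeled strains alone at equal total inoculum, measuring height, volume per area and partner overlap.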